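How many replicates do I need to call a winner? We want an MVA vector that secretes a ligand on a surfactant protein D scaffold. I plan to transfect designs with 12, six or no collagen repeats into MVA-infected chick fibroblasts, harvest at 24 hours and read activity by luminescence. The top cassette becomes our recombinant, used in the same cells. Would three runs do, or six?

Best answer: Look first at what you would be replicating. The measurements come from a temporary expression system, while the decision concerns a permanent one. Repeats shrink random error, but cannot reveal a change in yield that appears only after the switch, and yield is one of the two factors in supernatant activity, the other being potency.

Six runs could thus make you very confident in a plasmid whose recombinant secretes little. In Copenhagen vaccinia, 12-repeat fusions can lead the screen yet be poorly expressed from the genome, finishing well behind a collagen-free fusion with a flexible linker. Matching cassette and cells doesn't prevent it, and the cause is unknown. For MVA this is a plausible but untested risk.

I would use three runs to shortlist, and spend the saved effort on a second virus. Include a collagen-free design with a linker after the coiled coil, and build your best collagen-free candidate alongside the best collagen-containing one. Then put your replicates into independent infections with titred stocks, at equal multiplicity and harvest time. Call the winner on activity per volume from those infections.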